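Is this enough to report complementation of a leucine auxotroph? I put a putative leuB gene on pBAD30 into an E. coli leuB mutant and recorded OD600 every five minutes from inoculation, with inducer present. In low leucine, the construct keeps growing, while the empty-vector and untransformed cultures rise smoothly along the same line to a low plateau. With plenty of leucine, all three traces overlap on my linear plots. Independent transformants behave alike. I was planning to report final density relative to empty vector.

Comparing a construct with empty vector is the standard analysis, and its weakness is that it assumes the vector does no harm. That assumption fails in E. coli GR536, for instance, where intact pBAD30 promotes lysis by a resident prophage and disrupting the cloning site eases it. The warning sign is an empty-vector culture that stalls or dips early while the plasmid-free host keeps growing, even when nutrients are plentiful.

Your empty-vector culture follows the untransformed host in both media, and your readings are frequent enough to have caught a brief collapse. There is therefore no vector-induced defect for an insert to relieve. The low plateau is what an auxotroph should show when its leucine runs out.

Proceed as you planned. Subtract the medium blank, take the final density of each independent transformant, and report the construct relative to empty vector with a confidence interval. Show the curves from both media, including the untransformed strain. You can state that the cloned gene complements the leuB growth defect under these conditions.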